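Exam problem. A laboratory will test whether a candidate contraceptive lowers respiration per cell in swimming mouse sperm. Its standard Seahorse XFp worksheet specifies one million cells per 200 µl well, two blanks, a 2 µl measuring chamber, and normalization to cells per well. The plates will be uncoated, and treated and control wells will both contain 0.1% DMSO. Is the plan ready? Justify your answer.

Model answer. A solvent effect could be mistaken for drug action, but the matched DMSO controls cover that. The weakness is that a mobile population is being assessed through a small window. Individuals outside the window add nothing to the signal, so an apparently generous sample can be a very small one.

This window admits a hundredth of the well, or 10,000 sperm. Control rates will lie near background, leaving little room to see inhibition, and an active compound might be discarded. The worksheet would also understate every per-cell rate roughly a hundredfold.

The plan therefore needs a new load and a new divisor, although the plates can stay uncoated. About 8 × 10⁶ swimming sperm per well give stable respiration and acidification, since the oxygen spent during a three-minute reading returns during a two-minute mix and one-minute wait. The laboratory should confirm that rebound in the raw traces, count a mixed sample from each well afterwards, and calculate rate per sperm as measured rate / (sperm per µl × 2 µl).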